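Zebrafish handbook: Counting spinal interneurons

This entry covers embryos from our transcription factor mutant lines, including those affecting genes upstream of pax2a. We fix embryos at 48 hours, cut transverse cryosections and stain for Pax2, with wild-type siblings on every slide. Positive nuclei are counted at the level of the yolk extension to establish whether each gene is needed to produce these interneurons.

Most people would optimize staining on siblings first. However, mutant neurons may contain less Pax2 and stay invisible under those conditions.

1. Optimize on mutant tissue where these neurons persist, since that tests the sensitivity you need.
2. Compare citrate retrieval, acetone (−20°C for 10 minutes, then 10 minutes of air-drying before blocking) and both. Acetone is unproven here and can damage epitopes.
3. Include no-primary slides to recognize background.
4. Process both genotypes with the best treatment so counts are comparable.
5. Check an independent marker before declaring neurons missing, because cells can outlast their marker.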